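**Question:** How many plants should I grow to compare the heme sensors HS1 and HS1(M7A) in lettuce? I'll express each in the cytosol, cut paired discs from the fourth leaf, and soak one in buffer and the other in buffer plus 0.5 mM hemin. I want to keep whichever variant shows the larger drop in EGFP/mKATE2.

**Best answer:** Most people would raise leaf age, but pairing within one leaf covers that.

Your calculation assumes, though, that a treatment works across intact cell boundaries. Whatever stays enclosed can escape treatment altogether. Bacterial DNA survives DNA-removal columns in sputum RNA preparations, probably because the bacteria were never broken open.

Your sensors may be similarly sheltered, making both look insensitive however many plants you grow. Surfactant-free hemin can produce no cytosolic response in Nicotiana benthamiana discs, probably because little enters. Reports conflict, and lettuce needs its own check.

Pilot about three plants per variant, running hemin beside treatments that alter heme synthesis. Give 5-aminolevulinic acid at 0, 0.5, 1 and 2 mM for 24 hours in darkness to raise heme, and gabaculine at 0, 125, 250 and 500 µM for 24 hours to lower it. Cytosol, plastids or mitochondria should serve, but nuclei barely respond. Set your replicate number from those ratio shifts and their scatter.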